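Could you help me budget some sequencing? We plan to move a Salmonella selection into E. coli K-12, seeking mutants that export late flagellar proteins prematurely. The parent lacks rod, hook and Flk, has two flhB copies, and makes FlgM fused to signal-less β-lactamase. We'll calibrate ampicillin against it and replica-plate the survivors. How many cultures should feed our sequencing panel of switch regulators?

Background growth is the usual fear, but your calibration and replica plating cover that.

My concern is that you score arrival in a compartment with more than one entrance. Shut off the easiest way to succeed, and rare alternatives supply the successes, which then get credited to the wrong mechanism. Immunologists meet this when certain adjuvants suppress T cells: blocking nitric oxide rescues little, because a prostaglandin keeps the suppression going.

Your second flhB copy hides the common recessive mutants, while ampicillin rewards any delivery to the periplasm. More cultures could simply give you more supposed switch mutants in which the panel finds nothing.

In Salmonella, about half such survivors can be secY (prl) mutants, which export the unchanged reporter through Sec. The flagellar ones can have partly defective pores, from changes in fliQ, fliP or fliR, that let FliK trigger the switch with no structure to measure. For E. coli this is only a suspicion, so sort a first batch before booking the sequencing.

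Start with at least ten independent cultures, plating about a billion cells from each, and keep both large and small colonies. Delete fliP in each isolate. Where resistance persists, examine secY and check whether the reporter has acquired a signal peptide. Where it disappears, sequence the original isolate with fliP, fliQ and fliR added to your panel.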